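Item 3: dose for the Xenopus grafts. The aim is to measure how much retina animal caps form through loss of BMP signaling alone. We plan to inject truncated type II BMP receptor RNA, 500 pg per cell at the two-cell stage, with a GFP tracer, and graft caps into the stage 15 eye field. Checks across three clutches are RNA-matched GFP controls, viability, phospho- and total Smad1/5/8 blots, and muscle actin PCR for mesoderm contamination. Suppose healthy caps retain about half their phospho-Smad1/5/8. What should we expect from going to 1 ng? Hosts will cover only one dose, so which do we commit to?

The injected RNA spreads through the animal hemisphere and becomes a membrane receptor with no kinase domain. If it spreads unevenly, half the phospho-Smad1/5/8 could mean a mixture of silenced and untouched cells. If it spreads evenly, inhibition is partial throughout. Either way, doubling the dose should lower the signal further, though I wouldn't expect it to vanish.

Where does the extra protein go, though? It works by trapping ligands and partner receptors in dead complexes, and those partnerships overlap across the TGF-beta family. As it accumulates, it risks also tying up components used by Activin and Nodal, lowering Smad2 signaling. Reduced Smad2 activity can itself favor anterior neural fate, though findings on whether dual blockade promotes retina vary from lab to lab. So 1 ng might well give more retina, but partly through a second pathway, and the final number would no longer measure BMP loss alone.

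I don't see a planned check that would reveal this. Matched GFP RNA and viability cover RNA load and toxicity. The Smad1/5/8 blot would simply look better. Muscle actin detects unwanted mesoderm, but suppressing Activin and Nodal also suppresses mesoderm, so that result would look clean too. Once grafted, the cells would carry the same receptor into the host eye field, and GFP would identify their retinal descendants without telling me why they became retina.

The lower dose has a cost, since partial inhibition may underestimate what complete BMP loss can do. That is a limit I can state, whereas extra retina of uncertain cause would defeat the aim. Even 500 pg isn't guaranteed to be selective, however, and the planned lysates can test that without using hosts.

I would commit to 500 pg per cell and, before grafting, blot those lysates for phospho- and total Smad2, loading enough to see the weak basal signal in GFP controls. If Smad2 phosphorylation is preserved, report the retina as the result of roughly halved BMP signaling. If it falls, hold the hosts and titrate down to the highest dose that spares it.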